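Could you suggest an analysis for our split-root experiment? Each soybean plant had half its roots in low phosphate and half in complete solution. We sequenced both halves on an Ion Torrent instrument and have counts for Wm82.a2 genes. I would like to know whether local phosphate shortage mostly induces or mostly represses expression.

Most people would run a paired test, filter by fold change and abundance, and compare totals. However, Wm82.a2 includes dozens of ribosomal DNA models, which can all pass in one direction when root halves differ in residual rRNA. Pairing cannot cancel that difference.

First mark transcripts matching nuclear or organellar rRNA at around 90% identity over 100 bases. Exclude them, renormalize and retest, then tally them separately for each direction. Sparse evidence suggests they can reach a third of one side, and your tally will show whether they matter here.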